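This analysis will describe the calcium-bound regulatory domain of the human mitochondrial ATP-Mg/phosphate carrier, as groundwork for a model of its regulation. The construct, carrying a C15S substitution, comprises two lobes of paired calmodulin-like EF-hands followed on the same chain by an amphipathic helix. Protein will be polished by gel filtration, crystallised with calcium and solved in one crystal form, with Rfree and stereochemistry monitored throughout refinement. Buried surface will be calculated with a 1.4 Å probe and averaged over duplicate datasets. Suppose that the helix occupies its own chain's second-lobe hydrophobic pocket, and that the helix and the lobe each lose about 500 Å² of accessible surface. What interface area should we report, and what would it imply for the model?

We should report an interface area of about 500 Å². The helix and the lobe together lose about 1,000 Å² of accessible surface, and the interface is conventionally half that sum because the contact covers a surface on each partner. We will state both figures with the definition and the 1.4 Å probe. For a single helix this is a substantial contact, and the natural reading is that the calcium-bound domain holds its own amphipathic helix much as calmodulin holds a target peptide.

With only one crystal form, could packing or the crystallisation solution have pushed the helix there? Duplicate datasets would share any such effect. It would be a serious possibility if the helix reached into a neighbouring molecule, or lay against a shallow polar patch with lattice contacts holding it in place. Here it binds within its own chain, in the hydrophobic pocket that calcium opens in calmodulin-like lobes for just this kind of partner. The tether keeps its local concentration high in solution too, and leaving the pocket would expose two complementary hydrophobic surfaces to water. Packing can adjust side chains, helix ends or the angle between lobes, but it is unlikely to have created this whole interaction.

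The straightforward reading therefore holds, and the model should take the helix as bound to the second lobe in the calcium-loaded state. This suggests a switch in which calcium opens the pocket and captures the helix, while loss of calcium closes the pocket and frees the helix to act elsewhere, possibly by inhibiting the carrier domain. Release and inhibition will be presented as the model's predictions, with the roughly 500 Å² intramolecular interface as their structural basis.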